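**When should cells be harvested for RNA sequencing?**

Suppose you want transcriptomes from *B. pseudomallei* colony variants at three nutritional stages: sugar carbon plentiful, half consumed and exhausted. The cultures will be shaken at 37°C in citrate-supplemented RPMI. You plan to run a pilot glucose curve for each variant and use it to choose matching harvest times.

Add gluconate to the pilot measurements. It transiently accumulates to around 30–90% of the glucose supplied, so cells harvested when glucose runs out may still be surrounded by much of that carbon. Variants with matching glucose curves can also be at quite different stages.

For every variant and sampling time, add the molar concentrations of glucose and gluconate, then divide by the starting sum. This gives the fraction still unconsumed. Schedule the three harvests for when that variant's fraction is near one, near one half and near zero.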